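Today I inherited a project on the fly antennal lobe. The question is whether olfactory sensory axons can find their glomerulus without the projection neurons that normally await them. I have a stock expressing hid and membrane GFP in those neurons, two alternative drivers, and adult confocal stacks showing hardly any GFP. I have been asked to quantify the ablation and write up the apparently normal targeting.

These stacks tell me how things ended, but I need to know what the axons encountered. Hid has to accumulate and kill, and then the remains have to be cleared. In the pupal brain, about half the membrane signal can persist more than two days after a driver starts, even when adults retain almost none. That figure rests on a few brains and another neuron type, so I need my own time course.

I will dissect at the start, middle and end of targeting, with controls lacking hid at every age. For each brain, I will divide mean GFP by mean neuropil counterstain in the same region and depth, giving R. Loss is 1 − mean R(ablated) / mean R(control).

All three drivers go in, since agreement in adults would not make them equivalent in pupae. I want at least one active a day and a half before targeting. I will keep whichever leaves least during targeting without deforming the lobe. If targeting stays normal, I can claim independence only for the hours when the projection neurons were largely absent.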